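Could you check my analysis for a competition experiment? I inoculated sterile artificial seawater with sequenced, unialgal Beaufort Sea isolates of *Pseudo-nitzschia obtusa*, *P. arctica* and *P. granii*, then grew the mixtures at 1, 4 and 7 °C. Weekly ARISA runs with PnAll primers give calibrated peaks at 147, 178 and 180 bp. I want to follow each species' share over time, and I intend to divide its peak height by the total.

Your calculation is appropriate. Summing every peak causes trouble in natural polar samples, where PnAll also amplifies *Fragilariopsis oceanica* at 190 bp and possibly other genera. Your flasks received only three verified isolates in sterile medium, and those isolates account for all the peaks.

Assign 147 bp to *P. obtusa*, 178 to *P. arctica* and 180 to *P. granii*. Divide each height by the sum for that flask and date, then plot the trajectories by temperature. Label them as shares of amplified ITS1 copies, which can differ from shares of cells.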